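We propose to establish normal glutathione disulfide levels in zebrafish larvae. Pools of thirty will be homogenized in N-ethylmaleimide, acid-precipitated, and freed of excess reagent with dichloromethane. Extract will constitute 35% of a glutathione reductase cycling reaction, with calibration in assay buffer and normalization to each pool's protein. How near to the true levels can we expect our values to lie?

Reviewers will ask about differences in larval size, but normalizing to protein covers that. My concern is that the samples and calibrators reach the detector in different liquids. When something present only in the samples dampens the response, the shortfall is mistaken for missing analyte. Marine chemists meet this when one class of surfactant in an extract masks another, probably by keeping it from binding the measuring dye.

In your samples, the candidate is residual dichloromethane. In the blood assay this extraction costs about half the rate, probably through inhibition of the reductase. I suspect a similar loss with larvae, which would set your normal range far too low.

I recommend three extractions with five volumes of 1-octanol instead, discarding the upper layer each time. In the blood method this retains about 95% of the rate without evaporation, whereas chloroform and ethyl acetate perform worse than dichloromethane. Extract your calibrators too. As larvae are a different material, add a known amount of disulfide to a split homogenate and confirm nearly full recovery before collecting the series.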